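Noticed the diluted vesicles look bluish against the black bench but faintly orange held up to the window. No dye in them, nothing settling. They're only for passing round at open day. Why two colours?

Both colours come from light scattering, and they're just what a good vesicle dispersion should show. The vesicles are smaller than the wavelength of visible light, so they scatter short, blue wavelengths much more strongly than long, red ones. This is usually called the Tyndall effect, and the colour you see depends on which light reaches your eye.

- Against the black bench, almost nothing comes from behind the sample, so you see room light scattered towards you, which is rich in blue.
- Against the window, you mostly see light that has passed straight through. Some of its blue has been scattered away, leaving it faintly yellow or orange.

Essentially the same physics makes the sky blue and sunsets orange, with air molecules doing the scattering. An ordinary dye works by absorbing light, so it would give much the same hue either way.

That makes your sample a ready-made demonstration, and a few things will help it work on the day.

- Use a clear glass vial with the screw cap taped on, and keep a cloth handy for fingerprints.
- Bring black card and a white torch. Light the vial from the side against the card for blue, then view a brightly lit sheet of white paper through it for orange.
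- Try a few dilutions beforehand. A stronger sample or wider vial deepens the orange, but too much turns it milky white because the light scatters many times.
- Put a vial of plain water alongside. The torch beam will show up in the vesicles but barely at all in the water.

If you're short of sample, a few drops of milk in a glass of water give the same effect, and visitors can try that at home. You can tell them they're holding a blue sky and a sunset in one bottle.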